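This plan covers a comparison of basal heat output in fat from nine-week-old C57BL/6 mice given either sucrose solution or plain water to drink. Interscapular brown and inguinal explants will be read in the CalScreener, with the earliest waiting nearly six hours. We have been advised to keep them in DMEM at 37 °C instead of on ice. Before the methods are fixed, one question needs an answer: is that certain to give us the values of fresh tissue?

Expected performance. Warm holding is dependable enough to adopt without a pilot, although it does not promise values identical to fresh ones. For these depots, in mice of this strain and age and on this instrument, it largely preserves basal output for up to six hours. It also maintains brown fat's agonist response. The reason cold causes a loss is unknown, but the benefit of warm holding does not depend on the explanation.

Rejected alternatives. Six hours in iced DMEM reduces basal heat in both depots. Iced BIOPS, although formulated to protect mitochondria, leaves brown fat with around half of its basal output. Cold storage would thus alter our primary outcome before we measured it.

Sample handling. High-glucose DMEM supplemented with GlutaMAX, HEPES and 1% BSA will be brought to 37 °C before dissection. Brown fat will be cut to about 4–22 mg and inguinal fat to about 40–175 mg. Every piece will be weighed, submerged without delay and kept at that temperature.

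Acquisition. All explants will enter the calorimeter together in DMEM, accompanied by vials of medium alone. Recording will follow a 30-minute equilibration and a 15-minute stabilization.

Primary outcome. Blank heat flow will be subtracted from each reading and the remainder divided by tissue mass. Replicate pieces will be averaged to give one value per mouse per depot, and the sucrose and water groups will be compared within each depot.

Stimulated readings. Any isoproterenol data will be reported as absolute output beside the basal values. A large response will not count as proof of preservation, because brown fat remains responsive after its baseline falls, and that fall enlarges the fold change.

Decision. The study will proceed with all explants held in DMEM at 37 °C. Dissection will start at 08:30, and loading will be complete by 14:30.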